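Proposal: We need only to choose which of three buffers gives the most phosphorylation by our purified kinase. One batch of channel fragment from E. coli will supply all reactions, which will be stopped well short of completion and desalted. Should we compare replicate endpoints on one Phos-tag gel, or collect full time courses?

Review: The substrate comes from a stock presumed inactive, and stocks can bring functions of their own, as when a yeast strain's unnoticed antidote gene masks a spore-killing gene. Indeed, E. coli can yield fragments already phosphorylated, probably by its own enzymes, which exaggerates how much an added kinase has done.

That may be true of this batch. To mislead a ranking, however, the inherited phosphate would have to differ between tubes, and all are filled from one preparation. The same starting fraction under every reading cannot change their order. Endpoints are sufficient. Use the fragment as purified, calculate slow/(slow + fast) for each lane, and adopt the buffer with the highest mean.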